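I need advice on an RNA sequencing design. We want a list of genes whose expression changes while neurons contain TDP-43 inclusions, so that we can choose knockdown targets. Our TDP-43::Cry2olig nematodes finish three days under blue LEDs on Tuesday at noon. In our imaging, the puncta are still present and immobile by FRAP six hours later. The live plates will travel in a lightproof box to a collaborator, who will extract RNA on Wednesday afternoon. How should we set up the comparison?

Freeze the worms at lights-off and ship them frozen, alongside dark-kept siblings and illuminated Cry2olig-only controls. Wednesday's RNA would probably describe recovery, because inclusions that are immobile at six hours can disappear by about twelve, leaving mainly nuclear signal later. FRAP is too brief to reveal this.

Not every lab sees the same behavior, so test any delay first. Image a fresh cohort at 0, 1, 6, 12, 16 and 24 dark hours. Harvest only while the inclusion count above unlit controls stays near its initial value, and confirm this in siblings.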